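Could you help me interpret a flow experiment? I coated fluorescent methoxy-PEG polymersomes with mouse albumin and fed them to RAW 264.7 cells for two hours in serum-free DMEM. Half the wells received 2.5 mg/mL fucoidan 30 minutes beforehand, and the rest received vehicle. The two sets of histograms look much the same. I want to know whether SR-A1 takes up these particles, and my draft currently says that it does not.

Hold that sentence until you have tested uncoated polymersomes. Under your conditions, saturating fucoidan increases uptake of protein-free polymersomes, for unknown reasons. That increase could cancel a real receptor blockade and leave your histograms unchanged.

Repeat the experiment on washed, serum-free cells with four groups: bare and coated particles, each with fucoidan or vehicle. Include a dose series reaching saturation. Subtract the matching cell-only backgrounds, then calculate R = median fluorescence with fucoidan / median fluorescence with vehicle for each particle type in each biological replicate. Test the coating-by-fucoidan interaction on log fluorescence.

If bare uptake climbs while coated uptake stays level, blockade may be hidden. If coated uptake falls against that climb, recognition of albumin is supported. Similar increases in both give no evidence of recognition. You can report R(coated)/R(bare), but it assumes equal enhancement and does not measure the receptor's share of uptake.

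Check viability and surface SR-A1 at your working dose, and use knockdown or a blocking antibody before naming or dismissing the receptor.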